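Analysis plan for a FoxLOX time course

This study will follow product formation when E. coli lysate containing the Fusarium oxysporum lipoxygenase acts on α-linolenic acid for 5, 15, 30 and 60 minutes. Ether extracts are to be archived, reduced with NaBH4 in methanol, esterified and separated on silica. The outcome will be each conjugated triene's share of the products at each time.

Solvent qualification will precede archiving. Extracts of this reaction contain a 1:1 pair of 9-methoxy-16-hydroxy trienes following methanol handling, so assigning every triene peak to the enzyme could misstate its product distribution.

One freshly prepared 30-minute extract will be divided before reduction or esterification. Portion A will undergo immediate LC/MS with no methanol in its workup or eluent. Portions B and C will be held at a common temperature in methanol and dry acetonitrile, respectively, and measured after five minutes and five days. The pair will be monitored in negative mode at the calculated free-acid m/z of 323.

Methoxy compounds will be tabulated separately from diols as probable solvent artifacts. Although an epoxide is their likely precursor, no epoxide lifetime will be derived from the time course, since enzyme remains present until extraction.

Formation confined to B will rule out archiving in methanol. Extracts will then be analyzed promptly, with spare material used to evaluate dry acetonitrile at −80°C. If B alone shows the pair at five minutes, the methanolic reduction will also be dropped, and the time course will be measured by direct, methanol-free LC/MS.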